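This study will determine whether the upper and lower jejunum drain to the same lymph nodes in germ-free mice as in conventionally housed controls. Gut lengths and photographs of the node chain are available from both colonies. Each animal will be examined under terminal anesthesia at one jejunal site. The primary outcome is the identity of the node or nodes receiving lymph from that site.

**Tracer.** Assignments will be based on black Chinese calligraphy ink (AMI), which remains near the injection and reaches nodes in seconds. India ink and graphite are not acceptable replacements, because their failure to drain visibly would be scored as an absent connection. Evans blue and Chicago blue at 2% are excluded because their spread would inflate the number of nodes per site.

**Qualification.** Support for this choice is qualitative and limited to one brand per ink. Our bottle will be tested as supplied in control ileum, and must give a compact deposit with a darkened lymphatic and node within one minute.

**Scoring.** With video running, we will deliver 10 µl through a horizontal 29G needle, bevel up. Only injections forming a subserosal pocket will count. The four small-intestinal nodes, numbered proximal to distal, will be scored at sixty seconds. In controls, we expect nodes one and two for upper jejunum, and three and four for lower jejunum.

**Negative results.** Good pockets without drainage will prompt a change of ink before any biological interpretation.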